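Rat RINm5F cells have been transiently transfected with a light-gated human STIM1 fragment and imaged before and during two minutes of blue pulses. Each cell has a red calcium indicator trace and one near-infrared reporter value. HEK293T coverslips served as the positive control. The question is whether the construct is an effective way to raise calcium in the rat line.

Influx requires both fragment and Orai. Transfection increases only the fragment, so brighter cells have fewer channels per actuator. Responses therefore need not grow, and in one β-cell line they can shrink, although HEK293T responds almost uniformly. The mechanism remains untested.

Hence bright cells alone cannot settle effectiveness. Compute R = (F at 100 seconds − baseline)/baseline for all expressing cells, inspect the scatter, and fit R = a + b log(brightness), testing b two-sided. If b is negative, co-express human Orai1. Channel supply then tracks actuator supply, so expect recovered bright cells and little dependence on brightness.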